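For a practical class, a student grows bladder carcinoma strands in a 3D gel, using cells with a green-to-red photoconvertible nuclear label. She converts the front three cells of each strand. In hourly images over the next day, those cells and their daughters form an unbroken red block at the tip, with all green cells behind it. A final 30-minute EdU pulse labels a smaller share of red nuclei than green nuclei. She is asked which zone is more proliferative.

Question 1. When would EdU give the wrong location for divisions in a strand?

It would do so if cells changed position in a phase-dependent way. Followers can finish DNA synthesis, move tipward during G2 and divide at the front, giving that zone more divisions than its labeling suggests. Not every lab finds this, so you should check for movement between the zones you are comparing.

Question 2. Could that explain this student's result?

It could not. Followers arriving from the rear would have appeared as green nuclei within or ahead of the red block. The block stayed intact for a whole day, far longer than a typical G2. Cells therefore replicated and divided within the same zone.

Question 3. How should she finish the analysis?

She should use the standard labeling index, dividing EdU-positive nuclei by all nuclei in each zone, and compare the paired values across independent gels. If the difference is consistent and S phase is similarly long in both zones, she can conclude that the rear is more proliferative.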